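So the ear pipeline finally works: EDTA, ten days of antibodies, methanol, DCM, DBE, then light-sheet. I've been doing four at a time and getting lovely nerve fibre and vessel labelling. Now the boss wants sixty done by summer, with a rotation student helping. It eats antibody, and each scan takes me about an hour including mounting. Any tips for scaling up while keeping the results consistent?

I'd run ten overlapping batches of six and clear only what you can scan that week. The main trap is clearing all sixty and letting them queue. After one to two weeks in DBE, the stria can develop fluorescence at 647 and especially 790 nm that mimics labelling and obscures its vessels, at least in pigmented mice.

1. Book the microscope first. Allow one full day per batch, plus about 20% extra for repeats. One batch a week takes roughly three months, including lead time.

2. Keep fixation and EDTA times constant, then hold ears in PBS with 0.02% azide at 4°C before staining. Scan at a fixed interval after clearing, such as two to three days.

3. Buy enough of each antibody from one lot, and aliquot it. To save antibody, trim surplus bone and use small screw-cap tubes, trying 300 to 500 µl per ear. Test your current concentration against half that on paired ears, judging the deepest structures. Avoid reusing solutions for measured samples.

4. Spread experimental groups across batches and between the two of you, with coded labels. Include a control ear in every batch and an occasional secondary-only ear on the same schedule.

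5. Have the student process four spare ears alongside you, using a checklist, and train them in handling DCM in the hood. Dissection and opening the cochlea are where hands differ most. Avoid rocking or shaking, which can rupture the organ of Corti. Occasional inversion is enough during dehydration.

6. Keep DBE dark in full, tightly closed containers, and check it for peroxides.

7. Get a second holder so you can mount one ear while another scans, and save fixed acquisition settings. Check whether coarser z steps still resolve your fibres.

Run the first batch all the way through analysis before committing the rest, as this exposes both inadequate resolution and data storage problems. If microscope time only comes in blocks, use batches of twelve and time the clearing to match. If a booking falls through, pause before dehydration. If cleared ears will have to wait, consider ethanol dehydration followed directly by ethyl cinnamate for the whole series, as signal and background stay stable for several weeks. It leaves more pigment, so first check that the strial vessels still show.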